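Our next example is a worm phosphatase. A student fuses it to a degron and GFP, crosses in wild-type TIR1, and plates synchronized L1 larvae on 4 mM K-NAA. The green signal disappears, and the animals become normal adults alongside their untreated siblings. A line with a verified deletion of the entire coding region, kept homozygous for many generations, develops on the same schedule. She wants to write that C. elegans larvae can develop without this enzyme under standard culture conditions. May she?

Yes, she may. When a negative rests on degradation alone, we require separate tests on IAA and K-NAA, each at 4 mM with matched controls. Larvae can arrest on one and mature on the other, and fading GFP won't tell you which. But look at her deletion line. Those animals cannot make the enzyme, and their mothers had none to pass on. They develop normally anyway, and no choice of auxin can affect that evidence. She needs no further plates and should write the sentence, citing the deletion with the depletion as support.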